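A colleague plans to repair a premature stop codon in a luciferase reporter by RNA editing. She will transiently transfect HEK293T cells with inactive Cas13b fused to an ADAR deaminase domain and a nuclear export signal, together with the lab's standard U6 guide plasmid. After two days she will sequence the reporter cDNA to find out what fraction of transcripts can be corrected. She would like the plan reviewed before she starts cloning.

Keep the editor and change the guide plasmid. U6 guides hold back cytosolic Cas13b, probably because they remain largely in the nucleus, so this plan would understate how much repair is possible. Expressing the guide from a U1 cassette roughly triples reporter editing with the same protein. Use about 400 bp of human U1 promoter and start the transcript with adenosine. Put the spacer and direct repeat in place of the snRNA body, removing the Sm site and stem-loop 4, and retain the native downstream region and 3′ box. Clone that version for the experiment.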